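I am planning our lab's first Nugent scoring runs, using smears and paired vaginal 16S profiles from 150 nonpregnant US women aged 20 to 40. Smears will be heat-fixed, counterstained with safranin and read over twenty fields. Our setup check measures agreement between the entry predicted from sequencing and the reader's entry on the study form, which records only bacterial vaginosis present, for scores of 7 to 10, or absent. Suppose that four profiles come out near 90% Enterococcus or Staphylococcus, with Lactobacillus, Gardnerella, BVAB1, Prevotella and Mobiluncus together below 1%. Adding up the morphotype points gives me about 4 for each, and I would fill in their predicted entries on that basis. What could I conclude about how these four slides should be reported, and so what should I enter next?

My sum is 4 points for absent lactobacilli, 0 for Gardnerella and Bacteroides morphotypes, and 0 for curved rods, so 4 + 0 + 0 = 4. But sequencing counts DNA while the reader counts shapes, so I want to see whether anything could lift these slides to 7.

My first worry is that a score of 4 suggests intermediate flora, whereas a field full of Gram-positive cocci is a different condition that Nugent scoring does not describe. That would matter in a clinical report, but this form records only present or absent, and both interpretations give absent.

Could the preparation mislead the reader? Overheating or excessive decolorization can make Gram-positive cells look Gram-variable, and enterococci can be oval. Reaching 7 would take three more points, meaning at least five supposed small rods per field. That is possible on a poor slide, but pairs, chains and clusters of plump cocci should remain recognizable. Safranin can leave small anaerobes faint, which would lower the score, and mistaking elongated enterococci for lactobacilli would lower it too.

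Could the minority organisms supply those points? Percentages are not counts per field, and roughly a tenth of each profile is unspecified, so a dense smear might gain some. However, extraction tends to underrepresent tough-walled cocci, and nothing here suggests a substantial hidden population of rods. Reading twenty fields steadies the average without inflating it, and even a 5 or 6 leaves the entry unchanged.

I would therefore expect all four slides to be reported as bacterial vaginosis absent, and I would enter absent as each predicted entry. I am quite confident of that category, though less so of an exact score of 4. It does not mean the flora is normal, and the reader's own entries should still come independently from the slides.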